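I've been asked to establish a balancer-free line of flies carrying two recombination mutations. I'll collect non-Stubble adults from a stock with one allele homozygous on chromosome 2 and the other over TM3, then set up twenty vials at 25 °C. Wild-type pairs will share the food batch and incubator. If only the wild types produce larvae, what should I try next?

Bad food or a faulty incubator would be the usual worry, but thriving controls in the same conditions would answer that.

What I wouldn't have varied is where the founders came from. Animals can perform differently according to which balancer their parents carried, even when they have inherited none, and more founders from the same source won't reveal it. All of mine would have TM3 parents. If that depressed their fertility, I might give up on a line that could exist.

I have no evidence against TM3 itself. My reason to check comes from worms, where mus-81; him-6 and slx-1; him-6 give no viable progeny out of nT1 stocks, yet about 15–20% out of hT2 stocks. Even there the comparison is limited and unexplained, so I can't predict which fly balancer would be better.

My next step would be to derive the genotype another way before calling it a dead end. I'd balance the chromosome 2 allele over CyO instead, or intercross unbalanced heterozygotes and genotype the parents after mating. I'd count hatching from first-generation homozygotes and try to breed any survivors for several generations, confirming both mutations. Until then, my notes would say only that TM3-derived flies gave no larvae and that the balancer may contribute.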